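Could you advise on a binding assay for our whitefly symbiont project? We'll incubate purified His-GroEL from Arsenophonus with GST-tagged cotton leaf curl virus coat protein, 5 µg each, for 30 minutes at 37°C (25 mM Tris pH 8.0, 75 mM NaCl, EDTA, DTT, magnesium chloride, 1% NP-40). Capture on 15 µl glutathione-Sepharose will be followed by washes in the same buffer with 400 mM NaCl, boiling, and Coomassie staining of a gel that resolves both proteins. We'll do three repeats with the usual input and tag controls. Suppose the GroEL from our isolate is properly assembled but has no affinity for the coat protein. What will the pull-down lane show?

The lane should show the GST-coat protein band, at roughly 56 kDa, with no appreciable GroEL band. GroEL, whose subunits run near 60 kDa, will be visible in the input and will stay in the unbound fraction, because glutathione-Sepharose captures GST and has no specific affinity for the His tag.

Since GroEL is a chaperonin, you might wonder whether it could come down on GST or the beads anyway. It prefers the exposed hydrophobic surfaces of unfolded proteins, and GST stays well folded under these conditions. You also have only 15 µl of resin, washed with 400 mM NaCl and 1% NP-40, which removes most weak adsorption. Roughly 50–100 ng, or 1–2% of your input, would have to survive those washes to give even a faint Coomassie band. Any such trace would also appear in your GST-only control, so you would not mistake it for binding.

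Run it as planned, and expect all three repeats to show captured bait with no GroEL above the tag control.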